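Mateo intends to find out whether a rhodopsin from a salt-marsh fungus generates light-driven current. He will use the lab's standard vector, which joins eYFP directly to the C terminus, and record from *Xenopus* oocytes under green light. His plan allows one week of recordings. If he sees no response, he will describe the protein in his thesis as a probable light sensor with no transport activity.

A quick negative could label a working pump as a sensor when only the construct had failed. The diatom pump FcR1 shows how: direct C-terminal tagging takes away much or all of its oocyte current, and even the native protein often appears dead. This may or may not carry over to a fungal rhodopsin, so Mateo should test it.

For FcR1, inserting the Kir2.1 Golgi trafficking signal before eYFP recovers current. The strongest design also has the Kir2.1 endoplasmic reticulum export signal after eYFP and a leader on the trimmed N terminus. That leader is residues 1–105 of the rat gastric H+/K+-ATPase β-subunit joined to residues 1–10 of *Coccomyxa subellipsoidea* rhodopsin.

Mateo should build that design, an untagged version and a direct fusion, giving all three the leader. He should inject 30 ng of each cRNA into separate oocytes from one batch, include an established pump, and allow two to three days with 1 µM all-trans-retinal.

An adequate direct fusion can stay. If it alone fails, he should switch to either alternative. If only the control works, he should check surface expression before writing that transport is absent.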